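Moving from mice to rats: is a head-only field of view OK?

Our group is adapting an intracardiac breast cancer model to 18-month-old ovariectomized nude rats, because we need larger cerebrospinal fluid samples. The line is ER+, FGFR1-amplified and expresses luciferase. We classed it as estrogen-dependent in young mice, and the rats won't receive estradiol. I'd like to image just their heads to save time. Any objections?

Image their bodies too. "Estrogen-dependent" describes how your line behaved in young animals, and it may not hold in old ones. Aged mice can develop extensive ER+ metastases both within and beyond the brain without estradiol, whether or not they have ovaries. Head-only scans could miss the disease that ends your experiment. Plan for substantial systemic burden, give it its own humane endpoints, and record each region separately. The evidence is narrow and comes from mice, so check with a few rats of the intended age, including ex vivo organ imaging.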